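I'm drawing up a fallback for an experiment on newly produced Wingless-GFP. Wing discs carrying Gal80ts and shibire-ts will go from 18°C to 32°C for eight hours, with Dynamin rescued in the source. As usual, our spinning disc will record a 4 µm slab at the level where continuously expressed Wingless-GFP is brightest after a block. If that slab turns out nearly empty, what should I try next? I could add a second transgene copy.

Your slab is positioned by one expression regime and then used for another. The brightest site after days of production reflects everything that has been delivered, moved and retained there. It needn't be where a few hours' output is found.

Continuously expressing discs are serving as your map, and the induced protein may lie off it. An empty slab could then pass for weak expression or failure to spread, while a second copy would change the dose without testing whether you had looked in the right place.

This does happen with Hedgehog-GFP in the same tissue. Constitutive protein accumulates on basal membranes when Dynamin is blocked, yet protein induced with the block makes apically biased puncta and no basal accumulation. Old protein redistributing, or a difference in dose, is probably responsible. That is a reason to distrust your steady-state map, though it doesn't establish which side new Wingless will favour.

Before building another stock, image the entire epithelium and lumen at roughly 0.5 µm steps. Put induced and constitutive discs through the same block, include unblocked controls, and set detection thresholds on uninduced discs. If history matters for Wingless too, XZ projections should show the induced signal peaking outside your slab. Choose your planes from those induced discs.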